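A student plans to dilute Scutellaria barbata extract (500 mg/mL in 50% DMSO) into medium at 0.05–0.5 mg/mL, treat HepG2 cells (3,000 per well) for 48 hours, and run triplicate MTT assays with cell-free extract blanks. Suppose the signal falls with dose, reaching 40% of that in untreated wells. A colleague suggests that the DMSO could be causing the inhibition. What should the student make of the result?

The colleague's concern depends on how much solvent reaches the cells. The top dose, 0.5 mg/mL, is a 1,000-fold dilution of a stock containing 50% DMSO, giving 0.05% DMSO. The lowest dose contains 0.005%. Solvent does rise with dose, so it could in principle mimic a dose response. However, HepG2 cells generally tolerate 0.1–0.5% for 48 hours, and a 60% loss of signal would probably need a few percent, roughly 50 times the highest exposure here.

Another possibility is that the extract's colour or its reducing flavonoids interfere with MTT. Both would add absorbance and tend to hide inhibition, and the cell-free blanks largely correct for them.

The student should therefore read the result as a real, dose-dependent effect of the extract, with DMSO a very unlikely explanation. A 0.05% DMSO vehicle control is worth including for reporting, and should look essentially like the untreated wells. If the blank-corrected signal reaches 40% at the top dose, the half-inhibitory concentration lies somewhat below 0.5 mg/mL. The finding is best described as reduced viable cell signal, since MTT alone does not distinguish killing from slower growth or lower metabolism.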